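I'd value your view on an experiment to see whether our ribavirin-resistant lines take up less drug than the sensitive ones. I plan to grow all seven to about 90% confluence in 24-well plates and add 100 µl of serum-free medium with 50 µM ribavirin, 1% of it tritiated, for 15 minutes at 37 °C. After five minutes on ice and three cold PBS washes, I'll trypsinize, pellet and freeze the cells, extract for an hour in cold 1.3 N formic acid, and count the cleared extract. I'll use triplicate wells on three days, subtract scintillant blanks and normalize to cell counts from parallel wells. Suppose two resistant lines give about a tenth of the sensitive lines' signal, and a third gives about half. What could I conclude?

I first wonder whether leftover medium could supply the counts, since scintillant blanks won't reveal it. Three washes, each leaving roughly a few percent, followed by pelleting, should leave well below the label inside normally accumulating cells. Any similar carryover across wells also cannot exceed the lowest signal. It might account for some of that tenth, but subtracting it would widen the gap and barely move the half. An ice-cold, immediately washed well would settle whether the lowest lines take up anything at all.

Next I ask what stays in the pellet. Free ribavirin can escape during handling, whereas its phosphates are trapped, so fifteen-minute counts reflect both entry and phosphorylation. Low adenosine kinase activity could therefore look like poor transport. That limits the mechanism I could claim, although either means less drug retained.

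I would conclude that two resistant lines accumulate much less ribavirin per cell, which plausibly contributes to their resistance. The third has a modest reduction, which I'd check against cell size or protein, and it may need another explanation. The plan answers your question as a comparison of net uptake. Naming a transporter defect would take initial rates measured over seconds.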